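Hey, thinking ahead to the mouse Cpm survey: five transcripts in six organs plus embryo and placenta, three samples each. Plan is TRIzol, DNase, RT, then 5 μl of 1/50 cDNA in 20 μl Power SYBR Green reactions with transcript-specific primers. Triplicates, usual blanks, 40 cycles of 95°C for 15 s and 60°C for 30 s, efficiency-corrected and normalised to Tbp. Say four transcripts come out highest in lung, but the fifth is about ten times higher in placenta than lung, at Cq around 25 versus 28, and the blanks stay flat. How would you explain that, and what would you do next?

The first thing I'd look at is whether the raw Cq values agree with the normalised result, because Tbp can differ between tissues and create an apparent enrichment. Here they do agree. Three cycles is about eightfold at good efficiency, so with similar RNA input, nearly all of your tenfold difference comes from the target itself. A Tbp shift would also scale all five transcripts equally, so it couldn't make one behave differently from the other four. Residual genomic DNA is a poor explanation too, since a Cq of 25 means roughly a thousand copies or more, which would take nanograms of DNA per well after DNase and a fiftyfold dilution.

I'd take it as real placental enrichment of that transcript. If it has its own first exon, the likeliest explanation is an alternative promoter active in placenta. If it differs only internally, I'd favour tissue-specific splicing or stability.

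Next, I'd check that all three placentas agree, look for the usual single melt peak, and sequence the product to document its identity. Then I'd run 5′ RACE on placental RNA to map the start site and compare it with the lung transcripts. After that, in situ hybridisation or qPCR on dissected decidua, junctional zone and labyrinth would tell you which part of the placenta makes it.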